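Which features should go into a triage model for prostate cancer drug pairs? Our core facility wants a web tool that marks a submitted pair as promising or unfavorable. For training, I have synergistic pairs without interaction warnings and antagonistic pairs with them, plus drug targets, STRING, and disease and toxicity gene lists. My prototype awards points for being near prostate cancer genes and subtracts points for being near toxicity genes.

Your two terms may largely cancel. Raw path separation tends to put the favorable pairs nearer both lists, so your penalty punishes good candidates. Changing the features matters most.

Propagate from each pair's pooled targets over STRING edges above 400, repeating p ← 0.5Wp + 0.5p₀ to convergence. Here W is normalized adjacency and p₀ is uniform on the targets. Sort non-targets by probability and retain those above the point farthest from the curve's end-to-end line. Your features are their normalized scores from positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes.

Within training folds, use rank-sum tests to select disease sets higher in favorable pairs and toxicity sets higher in adverse ones. Cardiotoxicity and neurotoxicity may still point backwards and fail this selection. Choose cutoffs in those folds to maximize balanced accuracy. Score disease sets +1 above cutoff and −1 below, reversing this for toxicity. Average within categories, then between them, and mark positive totals promising.

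Measure specificity before launch, because half or more of new adverse pairs could pass.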